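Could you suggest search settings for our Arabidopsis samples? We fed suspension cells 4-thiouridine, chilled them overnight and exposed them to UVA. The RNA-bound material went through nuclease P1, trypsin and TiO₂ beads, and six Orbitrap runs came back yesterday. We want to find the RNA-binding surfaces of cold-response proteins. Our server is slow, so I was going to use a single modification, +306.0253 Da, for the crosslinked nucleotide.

Your single modification carries only one phosphate. Although P1 leaves 5′-monophosphates, the leading adduct after TiO₂ can carry two, so you could miss your biggest class of crosslinks. However slow the server, search +385.9916 Da (4-thio-UMP − H₂S + HPO₃) alongside +306.0253 Da. Then treat spare material with lambda phosphatase. If ordinary phosphopeptides collapse while the heavier adduct persists, that places the extra phosphate on the nucleotide, though each site still needs supporting fragments. The evidence comes from yeast, so tally both forms to see which leads in your plant cells.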